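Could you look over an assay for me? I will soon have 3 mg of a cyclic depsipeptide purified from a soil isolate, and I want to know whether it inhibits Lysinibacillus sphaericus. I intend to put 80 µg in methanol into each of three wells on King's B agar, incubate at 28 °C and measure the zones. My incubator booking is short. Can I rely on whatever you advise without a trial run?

Replace the single load with 0.05, 0.5, 5, 50 and 100 µg per well, diluted from one stock. Use 50 µL of methanol per 7 mm well, triplicates and a solvent-only control, and note concentrations alongside masses. Under your conditions, one cyclic depsipeptide gives its largest zone near 5 µg and none at tenfold more, for reasons unknown. A blank at 80 µg could therefore hide a real antibiotic.

You can adopt the series and its interpretation without a trial run, because testing lower doses exposes such activity whatever the cause. You cannot rely on 5 µg being your optimum, or on your peptide declining at all. The effect is known for only one compound and strain, and the series itself is your check.

If zones rise or plateau, analyze them normally. If they fall, add intermediate doses to find both limits, and rerun the high-dose blanks on one plate with an active dilution of the same stock. Report the lowest active, best and highest active doses, without fitting a rising curve. If everything is blank, report no activity at those doses in this assay. Spend your booking on the full series.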